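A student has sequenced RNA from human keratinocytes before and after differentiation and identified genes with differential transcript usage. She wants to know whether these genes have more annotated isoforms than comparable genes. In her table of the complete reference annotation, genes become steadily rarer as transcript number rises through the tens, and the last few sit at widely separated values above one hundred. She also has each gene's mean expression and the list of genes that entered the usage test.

**1. Most people would start by plotting the counts as listed and averaging over all genes in each group. Is that appropriate here?**

Yes. That approach becomes misleading when an annotation limits the transcripts it keeps per gene, so that its highest count means "this many or more". The warning sign is a distribution that ends abruptly at a low or round value, often with genes accumulating there. Her table covers the complete annotation and dwindles to a few isolated high counts. It shows no such ceiling, so she should use the counts as they stand. Removing the highest ones would only throw away information.

**2. How should she carry out the comparison?**

She should confirm that each transcript identifier was counted once, then attach the counts to her gene lists. Her background should consist of genes that entered the usage test but were not significant. A gene needs at least two isoforms to change its usage, so including single-isoform genes would create a gap from eligibility alone.

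Next she should plot both distributions over their full range and calculate their means with the high counts included. Finally, she should run a permutation Wilcoxon test stratified by expression. To do so, she bins genes by mean expression, calculates the rank-sum statistic, and recalculates it many times after shuffling group labels within bins. The p-value is the proportion of arrangements at least as extreme as the observed one. One run is enough, since there are no ceiling genes to set aside.

**3. What could she conclude if the usage group ranks significantly higher?**

She could say that these genes tend to have more annotated transcripts than other eligible genes of similar expression. That would not establish how many isoforms keratinocytes actually make. If she changes species or annotation release, she should inspect the full distribution again.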